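Can a procedure invent what it detects? Amplifying two splice variants together lets long and short DNA strands pair with each other. When the length difference is large, these looped hybrids can appear as extra gel bands, resembling new variants.

Likewise, digesting transfer RNA with enzymes turns some heavily modified uridines partly into an unidentified heavier product, probably during cleavage, so the expected form is undercounted. The mechanisms differ, but both preparations add unrequested species.

**Exercise.**

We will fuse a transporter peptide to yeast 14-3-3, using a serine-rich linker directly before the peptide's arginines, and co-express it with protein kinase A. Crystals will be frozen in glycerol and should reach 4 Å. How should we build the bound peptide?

**Solution.** A reactive preparation precedes identification, so alternative products could be mistaken for the planned one. Here the kinase is that preparation, and phosphorylated linker is the alternative. Unlike an extra band or mass, it could give a signal exactly where expected, leading us to report false transporter contacts.

This kinase can apparently phosphorylate serines preceding arginines, and the resulting segment can bind 14-3-3 backwards. For the yeast protein, treat that as a suspicion. Calculate a peptide-free map, trace from the folded domain's end, and count residues to the phosphate. Refine all feasible sites in both directions. If doubt remains, replace linker serines with glycine or alanine, which should leave genuine transporter density unchanged.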